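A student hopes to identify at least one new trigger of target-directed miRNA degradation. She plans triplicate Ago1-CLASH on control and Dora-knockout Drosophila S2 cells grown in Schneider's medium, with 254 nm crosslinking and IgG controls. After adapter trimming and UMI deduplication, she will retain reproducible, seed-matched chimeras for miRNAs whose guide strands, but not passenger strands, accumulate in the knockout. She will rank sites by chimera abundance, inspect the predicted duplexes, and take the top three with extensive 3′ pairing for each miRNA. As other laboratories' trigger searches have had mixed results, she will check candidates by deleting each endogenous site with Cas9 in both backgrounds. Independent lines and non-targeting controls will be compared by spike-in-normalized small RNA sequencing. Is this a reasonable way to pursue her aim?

Let's follow a real trigger through this screen. It binds a miRNA in Ago1 and recruits Dora, leading to destruction of the protein and its guide. Without Dora, that complex should persist and become easier to capture. Increased transcription could also raise a guide, but it should raise the passenger too, so her strand comparison handles that risk.

We might worry that ranking by abundance favours ordinary targets on highly expressed transcripts. However, she also requires extensive 3′ pairing, and a trigger must encounter a substantial share of its miRNA to deplete it. Abundance is therefore useful evidence. Crosslinking bias and the three-site cutoff could lose some triggers, but she does not need a complete catalogue.

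Could a deletion mislead us by disturbing the host transcript? Testing both backgrounds largely answers that. Removing a true trigger should raise the guide in control cells, spare the passenger, and have little further effect without Dora. Redundant triggers could blunt the response, but that mainly weakens negative results. Mixed success elsewhere does not itself reveal a fault in this logic.

That leaves the requirement that the trigger be new. S2 cells are a standard system for this pathway, with a small set of Dora-sensitive miRNAs, several of which already have assigned triggers. Abundant, extensively paired sites are the likeliest to be known, and none of her filters distinguishes discovery from rediscovery. We could spend months making lines that correctly confirm an established pair.

I am fairly confident that the method can identify real triggers, though less sure that an easily captured new one remains in these cells. She should go ahead with one precaution against rediscovery: before ordering Cas9 guides, check the ranked sites against known triggers and fill her three places with unassigned sites, starting with miRNAs whose degradation is still unexplained.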